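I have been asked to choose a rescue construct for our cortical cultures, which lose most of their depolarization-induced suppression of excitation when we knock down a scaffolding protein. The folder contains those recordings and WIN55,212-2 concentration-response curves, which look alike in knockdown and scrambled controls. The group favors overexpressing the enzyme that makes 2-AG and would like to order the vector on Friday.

That vector makes sense if the terminals can still respond to 2-AG, and nothing in the folder establishes this. WIN is efficacious enough to give a normal curve through badly weakened CB1 signaling, probably because receptors are in surplus. We could spend months repairing the wrong side of the synapse.

Before ordering, I will apply 2-AG itself (about 0.1–10 µM) and the partial agonist THC (about 0.01–1 µM) to knockdown and scrambled sister cultures. I will evoke currents at 0.1 Hz so that rapid stimulation does not blunt THC. Logistic fits of 100 × (1 − drug amplitude/baseline amplitude) will give me potency and maximal inhibition.

Normal responses to both would justify pursuing supply. Weaker responses would redirect the rescue toward CB1 function, though they would not prove that receptors are missing. In that case I would also repeat submaximal 2-AG with 1 µM JZL184 to test for accelerated degradation.

Reports of WIN hiding a deficit are few and inconsistent, so I will run it alongside to see whether it does so here. The order can wait.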